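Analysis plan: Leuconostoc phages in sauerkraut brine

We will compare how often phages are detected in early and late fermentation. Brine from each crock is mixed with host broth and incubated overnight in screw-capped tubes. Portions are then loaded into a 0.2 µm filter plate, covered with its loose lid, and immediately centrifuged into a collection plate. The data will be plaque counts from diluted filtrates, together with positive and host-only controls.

Counts will be analysed as recorded. A loose lid compromises recovery when membrane-bottom wells incubate on a sample for hours and lose liquid, and such wells need adhesive PCR film. Here, growth takes place in closed tubes and the plate holds liquid only for a brief spin, so its ordinary lid is adequate.

Provided the controls behave, any filtrate giving discrete plaques will count as positive. We will compare early and late detection paired by crock. Enriched titres will not be treated as the original concentrations in brine.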